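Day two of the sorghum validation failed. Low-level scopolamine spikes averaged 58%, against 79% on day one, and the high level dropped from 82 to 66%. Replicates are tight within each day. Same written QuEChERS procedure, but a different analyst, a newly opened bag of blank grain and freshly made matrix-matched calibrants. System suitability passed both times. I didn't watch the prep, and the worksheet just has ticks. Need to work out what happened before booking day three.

A difference in how the analysts hydrated or shook the grain is my first suspect, but three things changed together, so the numbers can't settle it. Tight replicates point to something systematic, and system suitability says little about prep or calibrant accuracy.

- The extraction may have differed. A short soak, gentler shaking or salts added too early can lower recovery, as can a longer wait after spiking. Check the water volume too, since scopolamine is protonated if your salts are citrate buffered, and extra water may hold more of it in the discarded layer. That is uncertain in sorghum, so test both volumes if they differed. Ask each analyst separately to demonstrate the prep, including any delay over PSA, since scopolamine can hydrolyze in alkaline extracts. Write the timings, order and shaking speed into the procedure.
- The new calibrants may be too strong. An error of roughly 25 to 35% would explain most of the drop, as would a correspondingly weak spike. Compare both working solutions with an independent dilution, and remake whichever disagrees.
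- The new grain may behave differently. Sorghum varies in tannin content and grind, which can affect extraction. If calibrants and spikes came from different bags, suppression may also be mismatched. Use one homogenized lot, and check the blank for scopolamine.

Start with the existing raw areas. Similar spike areas with a steeper day two curve implicate the calibrants. Lower spike areas with a similar slope implicate extraction, grain or spiking.

Unless that exposes a calibration error, have both analysts extract both bags in duplicate at the high level while you watch, using one spiking solution. Include a blank and a post-extraction spike for each combination. You'll see whether the loss follows the person or the bag, and whether it is true loss or suppression. If the old grain is gone, compare analysts on the new bag.

If it follows the grain, the method needs work. Add labeled scopolamine before extraction, or switch to methanol/water/formic acid (60:40:0.4), and revalidate. Keep day two in the record, excluding it only for a documented error, and replace the ticks with actual times, volumes and lot numbers before day three.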